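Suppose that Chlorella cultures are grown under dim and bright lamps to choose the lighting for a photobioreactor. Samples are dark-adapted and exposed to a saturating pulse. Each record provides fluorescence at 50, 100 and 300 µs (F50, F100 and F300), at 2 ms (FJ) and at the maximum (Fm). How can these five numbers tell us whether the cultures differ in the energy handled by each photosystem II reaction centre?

Fluorescence rises as trapped excitation closes reaction centres (RC). Taking F50 as the origin, the relative height at 2 ms is VJ = (FJ − F50)/(Fm − F50). The initial slope per millisecond, measured over 0.25 ms, is M0 = 4(F300 − F50)/(Fm − F50).

If centres are independent, variable fluorescence tracks the fraction closed, so trapping is TR/RC = M0/VJ. Dividing by the yield φ = 1 − F50/Fm gives absorption, ABS/RC. Electron transport is ET/RC = (TR/RC)(1 − VJ), and dissipation is DI/RC = ABS/RC − TR/RC.

Now let closed centres pass excitation to open neighbours. Relative fluorescence at closed fraction B becomes V = B/[1 + C(1 − B)], where C describes the curvature. While B is small, V is approximately B/(1 + C). The slope therefore understates closure by the factor 1 + C, and all four fluxes inherit that error. Growth light can change C, so the better-connected culture may seem to trap less even when it traps more.

To estimate C, note that independent centres would approach FJ exponentially. After the 250 µs between F50 and F300, the fraction of the rise remaining is (FJ − F300)/(FJ − F50). At 100 µs, one fifth of that interval has elapsed, so the expected rise is:

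WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)

The actual rise is:

W = (F100 − F50)/(FJ − F50)

The model takes the curvature within this phase as C × VJ, giving W = WE/[1 + C × VJ × (1 − WE)]. Rearranging yields:

C = (WE − W)/[VJ × W × (1 − WE)]

Multiply each record's four fluxes by its own 1 + C. Compare cultures with and without correction, and compare their connectivity, p = C/(C + VJ). Fv/Fm is unaffected.

Because WE − W is small, inspect records with negative or extreme C. Support for the correction is narrow and comes from leaves, so check both versions against the algae's chlorophyll content and CO₂ uptake per absorbed photon.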